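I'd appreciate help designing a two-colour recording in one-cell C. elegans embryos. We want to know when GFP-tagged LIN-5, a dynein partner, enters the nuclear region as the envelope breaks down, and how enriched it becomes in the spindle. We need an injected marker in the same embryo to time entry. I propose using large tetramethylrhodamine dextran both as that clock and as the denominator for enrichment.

That denominator will shortchange LIN-5, because dextran becomes enriched in the spindle region of early C. elegans embryos once the envelope opens.

Qualify a tracer before collecting data. Dilute it in 1× phosphate-buffered saline, inject the gonads of free GFP worms, and leave them at 22 °C for three hours or more. In a few embryos, compare both spindle-to-cytoplasm ratios some two to four minutes after breakdown, when GFP's has flattened. They should coincide near one. Reject a tracer lying clearly above or below GFP, and examine optics or accessible volume if both are equally high. For timing, it must also stay out of intact nuclei.

Start with red-labelled polyethylene glycol (PEG). At least one PEG tracer avoids accumulating in these embryos, though yours has yet to prove that it tracks a passive protein.

For enrichment, divide corrected spindle intensity by LIN-5's embryo intensity before the egg and sperm nuclei grow, and separately compare spindle-to-cytoplasm ratios with free GFP. Begin those measurements now, and add the timing experiment when a tracer qualifies.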